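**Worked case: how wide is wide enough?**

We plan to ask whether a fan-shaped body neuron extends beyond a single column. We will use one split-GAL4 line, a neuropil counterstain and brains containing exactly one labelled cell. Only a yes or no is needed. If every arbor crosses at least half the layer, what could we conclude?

Overlapping neighbours might inflate the width, but single-cell brains exclude that.

The design does rely on a label expressed in living cells, and such labels can remodel what they mark. Probes for the endosomal lipid PI3P, for instance, sequester it and disperse the recycling compartment. Similarly, a split-GAL4 line can apparently truncate arbors, possibly through toxicity, making repeated examples unreliable for normal extent.

To mislead us, however, lost branches must be capable of reversing the answer. Half a layer already spans several columns, and restoring missing branches could only add to that.

We could therefore answer yes. Measure the edges against the counterstain as planned, and report that the arbor crosses several columns, covering at least half the layer. This claim needs no second driver.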